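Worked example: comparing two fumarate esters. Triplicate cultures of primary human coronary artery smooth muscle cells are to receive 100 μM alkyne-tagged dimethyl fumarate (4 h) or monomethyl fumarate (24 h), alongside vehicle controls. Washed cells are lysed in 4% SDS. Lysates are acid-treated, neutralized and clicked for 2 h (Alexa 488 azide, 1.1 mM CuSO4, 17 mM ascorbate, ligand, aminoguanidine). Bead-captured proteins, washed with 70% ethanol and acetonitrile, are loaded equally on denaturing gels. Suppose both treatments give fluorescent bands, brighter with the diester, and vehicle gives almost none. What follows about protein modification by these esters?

The obvious reading is that both esters covalently modify proteins, with the diester giving more labelling under these conditions. That would be undone if the bands came from dye or probe attaching non-specifically. However, vehicle lysates meet the same dye and click reagents and stay almost blank, so dye background is small. Probe that merely sticks should not survive SDS, organic washes and a denaturing gel. The alkyne is largely inert in cells, and washing leaves little free probe for copper-driven side reactions, whereas the fumarate double bond reacts with cysteine thiols. The reading therefore holds: both esters form covalent adducts, consistent with Michael addition, and the diester gives more detectable modification despite one sixth of the exposure time.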